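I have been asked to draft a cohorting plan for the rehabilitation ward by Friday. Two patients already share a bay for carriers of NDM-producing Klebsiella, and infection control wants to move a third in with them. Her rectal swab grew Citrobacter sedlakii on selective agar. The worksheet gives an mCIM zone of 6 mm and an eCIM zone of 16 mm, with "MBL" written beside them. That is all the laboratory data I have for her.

The move depends on that "MBL", and if it is wrong, I will be exposing her to real NDM carriers. Growth on selective agar does not establish resistance. This species has a chromosomal serine enzyme, SED-1, and the mCIM uses roughly 500 times the cell density of broth microdilution, so weak hydrolysis could empty the disk. EDTA might then restore the zone by suppressing the cells. The evidence for this is thin, so I need to test her isolate.

1. I will keep her on precautions, apart from the cohort, and record both tests as positive with carbapenemase and enzyme class unconfirmed.
2. I will request carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a metallo-β-lactamase (MBL) gene settles it. Susceptibility with negative PCR does not, because IMP-27 producers can look much the same.
3. The key check is repeating the mCIM with imipenem and imipenem-relebactam disks, using known serine and MBL controls throughout. Zone recovery with relebactam supports a serine enzyme.
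4. To test EDTA without growth, I will incubate a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks. That much EDTA probably inhibits the indicator, so the controls replace the 5 mm rule.
5. I will place EDTA and meropenem disks close together on a lawn of her isolate. Absent synergy argues against an MBL.
6. I will repeat the mCIM with twofold inoculum dilutions and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Rapidly fading inactivation supports an inoculum effect, although true carbapenemases can show one.
7. If doubt remains, I will sequence, looking for genes the PCR misses and for extra read depth over the SED-1 gene.

My draft will make any move, or any lifting of precautions, conditional on confirmation. Reassuring MICs and PCR will still need inhibitor tests or sequencing behind them.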